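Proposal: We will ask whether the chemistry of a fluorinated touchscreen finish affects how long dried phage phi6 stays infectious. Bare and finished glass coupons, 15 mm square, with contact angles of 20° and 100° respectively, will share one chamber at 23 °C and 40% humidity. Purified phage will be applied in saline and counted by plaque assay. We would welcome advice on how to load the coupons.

Review: Humidity differences are the usual objection to such work, but a shared, controlled chamber answers it. My concern is that each surface under test will decide how far its own inoculum spreads. Whenever that happens, the same dose dries at different densities, and a dense deposit outlasts a sparse one. A 2 µL drop would cover about 12 mm² of your bare glass and only 2.5 mm² of the finish. You could end up reporting that the finish's chemistry protects virus when it merely gathers it together.

The quantity to equalise is infectious units per area actually wetted, for which coupon size is irrelevant. Put the same dose and volume over the same marked area, checking that the liquid neither retracts nor escapes. If it pulls back on the finish, photograph the footprints and adjust the concentrations instead. For 10⁴ units/mm², the bare glass needs 1.2 × 10⁵ units and the finish 2.5 × 10⁴. Report the unequal doses and drying times that result. With either method, start several logs above detection and include a tenfold lower density on both surfaces.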